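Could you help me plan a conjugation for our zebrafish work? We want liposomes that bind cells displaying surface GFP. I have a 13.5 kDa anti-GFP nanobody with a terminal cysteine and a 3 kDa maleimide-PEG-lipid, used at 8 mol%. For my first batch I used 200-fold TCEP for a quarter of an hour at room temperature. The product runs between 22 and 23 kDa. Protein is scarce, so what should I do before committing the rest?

Hold back your stock, because that band is too heavy for one anchor. Subtract 13.5 from 22.5 and divide by 3, and you get three lipids per protein. The likely explanation is that TCEP reached the disulfide inside the fold, and the dense maleimide surface trapped both extra thiols. Yield looks excellent either way.

Reduce small aliquots with the same TCEP excess for 5 minutes at room temperature, for 15 minutes on ice, and under your original conditions. Desalt each straight away. Couple each at your intended loading to your current liposomes and to ones with 4 mol% maleimide-PEG-lipid plus 4 mol% methoxy-PEG-lipid. Allow 2 hours at room temperature at pH 7.4, leave overnight at 4 °C, and quench with cysteine at 100 times the maleimide.

Run everything undialyzed next to untreated nanobody. Choose the lane with the most protein near 16.5 kDa and little left free, probably a mild reduction with 4% maleimide. A gel cannot prove attachment sites or function, so compare binding to cells with and without surface GFP, including free nanobody competition, before injecting fish.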